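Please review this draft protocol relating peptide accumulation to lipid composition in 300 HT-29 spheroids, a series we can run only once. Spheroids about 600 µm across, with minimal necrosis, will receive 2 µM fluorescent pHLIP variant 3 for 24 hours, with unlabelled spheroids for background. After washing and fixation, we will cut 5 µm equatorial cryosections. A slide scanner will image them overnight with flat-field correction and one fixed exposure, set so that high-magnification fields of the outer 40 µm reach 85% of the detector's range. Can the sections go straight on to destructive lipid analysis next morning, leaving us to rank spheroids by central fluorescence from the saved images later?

Once the sections go to lipid analysis, the images are my only record of the peptide, so I need them to preserve differences between centres. Unlabelled spheroids cover autofluorescence, flat-field correction handles uneven illumination, and 5 µm equatorial sections largely remove depth attenuation. Washing and fixation could remove some peptide, but membrane-inserted material should be comparatively well retained, and all samples are treated alike. Minimal necrosis makes trapping in dead tissue a lesser concern.

That leaves where the peptide ends up relative to where the exposure is set. Calibrating on the outer 40 µm assumes that the rim is brightest, as it often is for a probe consumed or bound on its way in. But pHLIP associates reversibly with membranes at neutral pH and inserts as the pH falls. A 600 µm spheroid should have an acidic interior, while its rim is buffered by the medium. The peptide is small and has 24 hours to move inward, and washing should preferentially strip the uninserted material near the surface. The centre could well be brighter than the rim.

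With the rim at 85% of the detector's range, a centre only about 18% brighter reaches the ceiling. The strongest accumulators would then all read alike, and neither background subtraction nor flat-field correction could recover their order. Correction might even disguise the clipping by turning a constant maximum into varying values. Limited penetration could instead leave the centres dim, but the rim fields cannot tell me which is happening, and I would find out only after destroying the samples.

I would not send the sections straight on under this protocol, because central saturation is a substantial and irreversible risk to the ranking. I would set the fixed exposure from the brightest regions of several whole sections, centres included, leaving generous headroom. Next morning, I would check the raw central pixel values across all 300 and release the sections only once they are unclipped, rescanning the series at a shorter common exposure if necessary.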